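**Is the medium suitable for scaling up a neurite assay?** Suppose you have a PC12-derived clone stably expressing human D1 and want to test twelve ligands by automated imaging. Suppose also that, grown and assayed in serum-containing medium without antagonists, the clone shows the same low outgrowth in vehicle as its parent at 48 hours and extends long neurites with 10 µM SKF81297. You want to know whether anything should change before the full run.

The telling detail is that the clone matches its parent in vehicle while still responding to SKF81297. No antagonist is present to conceal a raised baseline, and the agonist response shows that the cells are capable of growing neurites.

Trouble arises when receptor-bearing cells outgrow their parents with nothing added. NS-1 cells, a PC12 subclone, do this when they stably express human D1, because the dopamine they produce stimulates the receptor. Agonists are tested on those cells in 10 µM reserpine, which depletes the dopamine, and are read against reserpine alone. One way to keep such stocks is in 10 µM haloperidol, removed before the assay. Your clone has no excess outgrowth to suppress, so follow the standard procedure.

1. Maintain the clone and its parent in their present medium, and use cultures of similar passage number and density.
2. Seed both on the same coating, sparsely enough for the software to assign neurites to individual cells. Allow them to attach overnight.
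3. Add the twelve ligands to replicate wells, keeping the solvent concentration equal throughout. Spread the replicates across the plate so that position does not favor any ligand.
4. Put vehicle-treated D1 cells, vehicle-treated parental cells and D1 cells with 10 µM SKF81297 on every plate. These provide the baseline, a continuing check on it and the positive control.
5. Image at 48 hours with fixed acquisition and analysis settings, and inspect a few traced fields by eye.
6. Calculate neurite length per cell for each well, then subtract the mean for vehicle-treated D1 cells on that plate. Check cell counts so that cell loss is not mistaken for weak activity.
7. Retest active ligands on parental cells to see whether their effects require the introduced receptor.

Keep your current medium and run the twelve ligands with ordinary vehicle as the baseline.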